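A hasty reader sees a blot band survive mutation of a protein's only perfect Akt kinase motif, and decides that the site was never phosphorylated. But antibodies against that motif also recognise partial matches. Counting only perfect ones overlooks sites that keep the band alive.

Malaria research has a similar trap. To find the protein that binds infected red cells to uninfected ones, you might demand a gene silent in non-binding parasites. The real one can be faintly active there. In both fields, a tidy definition excludes untidy true cases.

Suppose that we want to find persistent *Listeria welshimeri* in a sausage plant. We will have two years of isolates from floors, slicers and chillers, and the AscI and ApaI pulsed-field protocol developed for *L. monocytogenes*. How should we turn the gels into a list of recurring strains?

A borrowed protocol brings expectations that some lineages may never meet. Two readable profiles would be our perfect motif. In the related *L. innocua*, whole clones, including long-term residents, fail with ApaI while typing well with AscI, so demanding both understates persistence. For *L. welshimeri*, that is only a suspicion.

So retain every good AscI pattern, and group on those. Repeat ApaI failures once from fresh plugs, with a control known to cut, and confirm that AscI digests those plugs. Then tabulate failures by AscI type and by run. A technical fault should follow the run, and a strain property should follow the type. If it follows the type, include "ApaI non-typeable" in the pulsotype and count its recurrences.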